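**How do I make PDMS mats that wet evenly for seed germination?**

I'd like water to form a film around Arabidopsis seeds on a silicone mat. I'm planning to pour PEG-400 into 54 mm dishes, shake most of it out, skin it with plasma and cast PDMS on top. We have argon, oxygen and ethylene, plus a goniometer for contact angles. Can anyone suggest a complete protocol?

**Best answer:** Replace the shake with an hour of draining under vacuum. When a quick drain leaves PEG deeper than about 50 μm, the skin doesn't close, and the mat comes off as repellent as plain silicone, at around 115°.

1. Activate the dish with Ar/O2 plasma so that the PEG spreads, and record its weight.
2. Add 2.5 g of PEG-400.
3. Hold the dish under vacuum for 60 minutes with its opening pointing down at about 35°. This is the step to protect when time is short.
4. Weigh again. Divide the PEG mass in grams by the floor area in cm² and by 1.123 g/cm³, then multiply by 10,000 for micrometers. Expect 15–25 μm, and keep draining if you are above 30.
5. Run argon plasma at 50 W for 10 minutes.
6. Lay down about 200 nm of ethylene plasma polymer at 16 sccm and 30 W, using 0.2 mbar for 1 minute and 0.1 mbar for 9 minutes.
7. Repeat the argon for 15 minutes.
8. Check that the skin is closed and matte. Cast, cure, peel, rinse and measure, expecting about 20° or less.

As for why draining matters, one idea is that shallow liquid lets the skin's wrinkles sit on the bottom of the dish. Another is that time under vacuum draws out gas or water that would disturb the skin. Neither has been confirmed, and these steps work whichever is right. It does mean that simply pipetting a thinner layer and omitting the vacuum may not be enough.

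Don't economize on the coating either. Even with good draining, Ar/O2 skins are patchy, and 50 nm of ethylene polymer wets only moderately.

The recipe isn't established across reactors, so measure your first mat before making a stack. Strong wetting persists for a week or more but declines over months, so make the mats in the week you sow.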